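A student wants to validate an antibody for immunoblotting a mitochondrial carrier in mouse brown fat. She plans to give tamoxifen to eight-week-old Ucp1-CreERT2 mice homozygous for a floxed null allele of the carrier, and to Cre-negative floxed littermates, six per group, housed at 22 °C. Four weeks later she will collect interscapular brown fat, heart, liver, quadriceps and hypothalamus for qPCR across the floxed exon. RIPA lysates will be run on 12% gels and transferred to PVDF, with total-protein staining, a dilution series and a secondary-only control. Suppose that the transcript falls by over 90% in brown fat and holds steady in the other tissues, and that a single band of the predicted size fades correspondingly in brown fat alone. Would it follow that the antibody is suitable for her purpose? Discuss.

Let's start at the gene and work towards the band. Tamoxifen activates Cre in Ucp1-expressing cells, the exon is excised, the transcript falls, and the existing protein turns over. Mitochondrial carriers can be long-lived, and vascular cells or newly formed adipocytes will keep the gene, so we might have feared a stubborn residual signal. But four weeks allows considerable turnover, and both transcript and band have fallen. Housing at 22 °C also keeps Ucp1 active, while giving tamoxifen to both groups accounts for the drug's own effects on fat.

Next, could the protein go missing during preparation? A hydrophobic carrier can stay in the pellet, be discarded with the fat layer, or aggregate on heating. However, control lysates give a clear band at the predicted size, so the method recovers it, and losses shared by both genotypes would not explain selective fading. Total-protein staining checks loading and transfer, the dilution series shows whether intensity tracks amount, and the secondary-only blot addresses endogenous immunoglobulin.

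The most serious alternative is that we are seeing a relative of similar size, especially the abundant UCP1, which falls because deletion damages the tissue. For that to fool us, the relative would have to drop by roughly the same ninety percent as the target transcript. That is possible, but demands a severe secondary effect and a close coincidence. UCP1 also could not explain a band that persists in heart or liver. If the antibody instead recognized both the target and an unaffected relative, we would expect a substantial remaining signal. A truncated product could escape detection, but that would not undermine the identity of the full-length band.

I am fairly confident that these results would show the antibody is suitable for immunoblotting this carrier in mouse brown fat under her conditions. The remaining risk of mistaken identity looks small, and she is making no claim about other applications, so she should go ahead as planned.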